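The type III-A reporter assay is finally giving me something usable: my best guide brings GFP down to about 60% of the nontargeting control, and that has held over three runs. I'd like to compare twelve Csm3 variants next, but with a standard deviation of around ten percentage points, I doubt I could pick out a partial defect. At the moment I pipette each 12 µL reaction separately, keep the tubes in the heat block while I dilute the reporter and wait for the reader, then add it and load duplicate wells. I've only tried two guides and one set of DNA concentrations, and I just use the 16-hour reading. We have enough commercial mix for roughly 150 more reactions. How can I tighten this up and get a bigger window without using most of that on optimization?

First, drop the wait in the heat block and add all the plasmids together. That wait pre-expresses Csm, which can weaken or even erase its repression. It may be narrowing your window and, along with separate pipetting, causing your scatter. I'd spend about 45 reactions on handling and a better guide.

Dilute the reporter and warm the reader beforehand to 29°C or your mix's recommended temperature. Make one master mix on ice with everything shared, including reporter, and keep transfers at 1 µL or more. Load with a multichannel, avoiding edge wells, then seal, spin and read immediately. Two 5 µL wells in a V-bottom plate work well, but count them as one replicate if they share a tube.

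Use about 18 reactions to compare four new guides, your current best and the nontargeting control in triplicate. Aim antisense to the ribosome binding site and early coding sequence, since late sites may not repress. Then use 16 to test the winner against nontargeting in duplicate, at current and fourfold lower reporter, with no wait or a timed version of your usual one. A short wait may be harmless, and this will tell you. Less reporter usually helps more than extra effector DNA, which competes for expression capacity. Spend the remainder confirming the best condition on another day.

Read every ten minutes and compare slopes over a fixed interval while the control is still rising steadily. The 16-hour value includes any GFP made before silencing began, so it can understate knockdown. If your reader saved earlier time courses, reanalyse those first.

Twelve variants plus wild type, nontargeting and catalytically dead Csm3, in duplicate on three days, take 90 reactions. That leaves about 15 for checking interesting variants with a nontargeting guide, since differences in expression burden can mimic changes in activity.

With 70% knockdown and a standard deviation of five points, you should resolve differences of roughly 15 to 20 points. If the window stays narrow, classify variants as active or impaired, and test ambiguous ones by RNA cleavage with purified complexes.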